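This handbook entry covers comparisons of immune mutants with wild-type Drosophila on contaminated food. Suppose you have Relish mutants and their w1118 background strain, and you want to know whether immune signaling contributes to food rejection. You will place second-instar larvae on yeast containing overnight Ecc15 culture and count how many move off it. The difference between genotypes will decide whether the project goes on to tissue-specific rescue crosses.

Run every genotype on LB or apple agar. On plain agar or agarose, even w1118 larvae stay on Ecc15 yeast, so a mutant that cannot respond would look normal.

1. Pour LB plates for the whole comparison. Stationary-phase bacteria likely need the plate's nutrients to make aversive cues, although the plate might instead make larvae readier to leave.
2. Pellet overnight Ecc15 and resuspend it in PBS at OD600 200. Keep the cells alive, because heat-killed cells cause no escape.
3. Mix 100 µL into 0.5 g of yeast for a nominal OD600 of 40. At OD600 5–10 the early response is weaker, although nearly all larvae leave by 24 hours. Prepare clean yeast with PBS alone.
4. Lay down 100 µL patches and rest them for 30 minutes at room temperature. This pause works, but it may not be essential.
5. Add second-instar larvae, giving each genotype both foods. The clean patches reveal whether a mutant simply wanders. The plate effect is known in w1118 at this stage, so include that strain in every session.
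6. Count departures early and at 2.5 hours. Expect w1118 to start leaving Ecc15 within minutes and more than 80% to be gone by the end, while those on clean yeast stay.
7. If you add a choice test, score it at both 20 and 120 minutes, because avoidance is clear only at the later reading.
8. Before interpreting any lack of avoidance on a plain arena, run both foods on it and on LB side by side for 2.5 hours. Provided larvae stay on clean yeast, equal escape on both surfaces clears the plain arena, and escape only on LB means you should switch. If they stay on both, check the dose and run w1118 with Ecc15 on LB as a positive control.

Base the decision about rescue crosses only on sessions in which w1118 leaves contaminated yeast and stays on clean yeast.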